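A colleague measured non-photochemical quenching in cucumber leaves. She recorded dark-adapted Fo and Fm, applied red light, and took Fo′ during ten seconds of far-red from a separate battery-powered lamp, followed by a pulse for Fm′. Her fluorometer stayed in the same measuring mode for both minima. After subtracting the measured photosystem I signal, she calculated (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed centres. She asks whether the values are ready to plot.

Plot the values as they stand. The calculation suits the way these readings were collected.

The comparison of Fo with Fo′ goes wrong when activating a fluorometer's own far-red source also turns up its measuring light. The leaf then appears more fluorescent during Fo′ purely because it is being probed harder. As the two minima lie close together, a slight rise can erase a sizeable share of the apparent quenching.

Here the far-red came from an independent lamp with its own battery. No far-red source was switched on inside the fluorometer, and its measuring mode was the same for both readings. The cause of that error is therefore absent, and there is no reason to rescale Fo′.

The remaining work is sound. She removed the photosystem I background, which would otherwise dilute the quenching, and included Fm/Fo to allow for photochemistry at open centres. She also measured Fo′ directly, so the comparison does not assume equal quenching in the two states. She can show open against closed values for each leaf and mention the lamp and ten-second reopening period in the legend.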